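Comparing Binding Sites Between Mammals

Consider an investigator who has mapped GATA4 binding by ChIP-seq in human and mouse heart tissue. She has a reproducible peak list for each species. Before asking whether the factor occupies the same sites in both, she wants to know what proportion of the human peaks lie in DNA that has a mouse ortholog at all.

It is tempting to run liftOver and count the rejects. However, liftOver consults only one set of pairwise chains, and every alignment pipeline overlooks some orthologous regions because of how it anchors and filters matches. Relaxing a threshold cannot restore a region absent from the chains.

The remedy is to consult two independently built sources on matching assemblies. Map the peaks with liftOver at minMatch 0.1. Then look up all of them in a multispecies alignment such as Ensembl EPO, accepting any peak with at least one base opposite a mouse base. A peak is non-alignable only when both searches fail. For N peaks, with A and B placed by the respective sources and C by both, the alignable proportion is (A + B − C)/N.

Notice that A can equal B while C is considerably smaller, so matching success rates do not establish agreement. The second source may recover around half of the rejects, although that estimate is thinly supported and must be measured afresh. Since a union also collects false alignments, check flanking gene order for a sample of recovered peaks.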